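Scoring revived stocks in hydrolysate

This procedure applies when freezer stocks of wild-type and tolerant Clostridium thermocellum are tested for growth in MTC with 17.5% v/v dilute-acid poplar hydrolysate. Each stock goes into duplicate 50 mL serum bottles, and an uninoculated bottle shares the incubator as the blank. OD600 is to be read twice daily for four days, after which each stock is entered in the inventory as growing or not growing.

1. Score a strong OD rise as growth, since the ordinary blank is adequate for that.
2. Hold back flat or negative traces. Both strains can lighten this medium enough to read below the blank, so lost color can hide new cells. The evidence is sub-blank readings and fading seen by eye, without a color measurement.
3. For a flat trace, spin culture and blank samples away from air, which can alter their color. Promptly read both supernatants at 600 nm against water. A match validates the blank.
4. For a lighter culture supernatant or a negative trace, try subtracting each sample's own background, which is standard photometry but untested in this medium. From time zero, restarting if necessary, read the whole sample against water, spin it clear away from air, and promptly read its supernatant at the same path length. Follow whole minus supernatant, treating the uninoculated bottle identically.
5. Confirm apparent or borderline growth by pellet protein, because precipitate also spins down.
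6. Enter "not growing" only for a trace that stays flat with a matching blank or after subtraction.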